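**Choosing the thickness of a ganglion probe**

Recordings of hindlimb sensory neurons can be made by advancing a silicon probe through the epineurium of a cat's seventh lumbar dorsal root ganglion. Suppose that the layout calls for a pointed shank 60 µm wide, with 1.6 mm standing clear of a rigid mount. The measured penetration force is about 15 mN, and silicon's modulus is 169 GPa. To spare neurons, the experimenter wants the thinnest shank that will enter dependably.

Size the shank as a fixed-free column, with effective length factor K = 2. Its point may skate on the curved sheath, or the ganglion may roll, so shanks that pass the usual pinned-tip calculation (K = 0.7) severalfold can still buckle.

For force F, length L, modulus E and width w, the minimum thickness is [12F(KL)²/(π²Ew)]^(1/3). This gives 26 µm, against 13 µm with pinning, and eight times the bending stiffness. Update F for that section, recalculate, and only then add a safety margin. Performance right at the limit is untested, so check it in fresh ganglia.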